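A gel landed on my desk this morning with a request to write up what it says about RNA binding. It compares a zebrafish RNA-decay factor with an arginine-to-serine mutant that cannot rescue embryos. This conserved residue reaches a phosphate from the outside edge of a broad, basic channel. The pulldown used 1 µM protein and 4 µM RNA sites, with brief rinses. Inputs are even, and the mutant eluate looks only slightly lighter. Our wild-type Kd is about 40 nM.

Should the embryos make me distrust this lane? I don't think so. The rest of that channel can plausibly hold RNA without one outer contact, so a strong band is reasonable.

Can I write "affinity is unchanged," then? I need to see what the assay could detect. Taking protein P, sites R and S = P + R + Kd, the bound share is [S − sqrt(S² − 4PR)]/(2P). That comes to 99% at 40 nM and 89% at 400 nM. A tenfold defect could be sitting in this picture. The rinses multiply each share by exp(−koff × t), assuming no rebinding, and short rinses can miss a modest rise in the dissociation rate.

I will quantify eluate over input and write, "The mutant retains RNA binding under these conditions." Compensation by other contacts remains my guess, and other groups' results with such mutations are inconsistent. To check, I will request titrations against trace RNA by gel shift. I also want partner-binding assays, since this exposed position might recruit something the embryos need.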